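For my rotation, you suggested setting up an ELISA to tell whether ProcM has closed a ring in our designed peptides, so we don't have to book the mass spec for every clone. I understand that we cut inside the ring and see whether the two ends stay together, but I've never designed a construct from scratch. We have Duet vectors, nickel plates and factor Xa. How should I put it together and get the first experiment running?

Build a precursor with an N-terminal His6 tag, the ProcA2.8 leader, your core, a short flexible linker and a C-terminal HA tag (YPYDVPDYA). Put the factor Xa site between the Ser or Thr and its partner Cys. After cutting, HA stays on the nickel plate only if a ring bridges the cut.

Choose HA over FLAG here. The tag is part of ProcM's substrate, and FLAG near the ring can prevent ring formation, possibly because of its dense charge, making a working enzyme look inactive.

1. Order the precursor as a synthetic gene for the first site of pRSFDuet-1, in frame with the vector's His tag, and put ProcM in the second. Start with one ring, no Ser, Thr, Cys or charged stretches in the linker, and no Pro or Arg directly after the cleavage site.
2. Make two negative controls, one lacking ProcM and one with the ring Cys changed to Ala. Borrow a confirmed cyclic construct as a positive if you can.
3. Grow 5 to 10 mL BL21(DE3) cultures to an OD600 of about 0.6, then induce with 0.2 mM IPTG overnight at 18 °C.
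4. Lyse in Tris-buffered saline without EDTA, DTT or protease inhibitors. Bind a few dilutions of cleared lysate to blocked nickel wells for an hour, then wash.
5. Digest half the wells overnight at room temperature, starting with about 0.5 µg factor Xa per well in 20 mM Tris pH 8, 100 mM NaCl and 2 mM calcium chloride. Give the others buffer alone.
6. Treat all wells with 1 mM TCEP for 15 minutes, since disulfides can mimic rings. Wash thoroughly, then detect with anti-HA HRP and TMB.

Subtract the background from empty-vector lysate and divide the cut signal by the uncut signal, using a dilution below saturation. Both negatives should fall close to background. If they don't, increase the protease or digestion time. If the uncut signal is weak, check expression by blot. If no design survives cutting, check that ProcM dehydrates native ProcA2.8 before redesigning the rings.

Book one mass spec session for the first few clones, because a tight ring can block factor Xa and hide partial cyclization. Include an N-ethylmaleimide test for free Cys, as ring closure itself doesn't change the mass.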